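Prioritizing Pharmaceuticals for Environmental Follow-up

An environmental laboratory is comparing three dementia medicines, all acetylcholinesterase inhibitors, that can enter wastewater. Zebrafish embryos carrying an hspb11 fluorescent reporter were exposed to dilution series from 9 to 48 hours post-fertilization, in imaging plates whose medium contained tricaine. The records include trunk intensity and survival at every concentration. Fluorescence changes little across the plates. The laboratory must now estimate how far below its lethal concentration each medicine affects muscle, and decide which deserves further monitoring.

A margin between effect and death is meaningful only if the assay could register the effect. The hspb11 reporter appears to sense overactive muscle, and tricaine removes its response to acetylcholinesterase inhibitors, which can otherwise reach roughly threefold. Fitting the existing curves could make active medicines look harmless. The exposures must be repeated with mobile embryos.

First, assign 20–30 embryos to each concentration and to the vehicle control, all without anesthetic. Small wells can keep them in place provided they can still move. Add a treated and a vehicle group in about 640 μM tricaine to test dependence on activity.

Second, expose over the same developmental window, recording twitching and deaths. If heat is the positive control, give siblings one hour at 37 °C and read them against unheated embryos 4–5 hours later. They too must be unanesthetized, because warmth seems to act through movement, and tricaine for that single hour cancels induction. This heat behavior is known from only one line and regimen, so check yours with and without the drug.

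Third, immobilize the mobile groups at readout and measure consistently oriented trunks. Divide each treated mean by the vehicle mean from the same anesthetic condition. Active concentrations should give ratios above one that fall to about one under tricaine.

Fourth, fit the unanesthetized ratios against concentration, allowing a bell shape. Find the lowest concentration reaching a threshold beyond control variation, such as 1.5-fold. Divide the median lethal concentration from the same series by this value to obtain the margin. Give priority to medicines that act nearest their expected environmental levels.

Finally, assess damage separately by birefringence under polarized light, remembering that prolonged tricaine itself lowers it. A flat reporter still cannot rule out motor toxicity that occurs without overexcitation.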